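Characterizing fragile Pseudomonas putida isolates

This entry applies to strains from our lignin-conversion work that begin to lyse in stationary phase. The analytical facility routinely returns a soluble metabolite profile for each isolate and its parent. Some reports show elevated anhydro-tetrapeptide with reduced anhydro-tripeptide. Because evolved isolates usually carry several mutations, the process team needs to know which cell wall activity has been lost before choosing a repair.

1. Keep both cytoplasmic L,D-carboxypeptidase and periplasmic L,D-transpeptidase defects under consideration. The report resembles failed trimming, but soluble fragments carry the composition of the wall that released them, and a tripeptide-poor wall gives the same picture.

2. Request the UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide peak areas. A large gain in the first with a drop in the second implicates the carboxypeptidase, because Mpl is recycling uncut stems.

3. Purify sacculi from isolate and parent, and compare their muramidase digests. Depletion of 3-3 cross-links, tripeptides and glycine-exchanged stems implicates a transpeptidase, because these are its products.

4. Remove ampG from both strains, then profile cells and broth. This cuts off the cytoplasmic enzyme's supply, so its loss should cease to influence anhydro-tetrapeptide. A gap that remains suggests a defect ahead of uptake.

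5. Choose a repair only when the findings match. These criteria are thinly tested across species, and backup transpeptidases, periplasmic carboxypeptidases or a selective Mpl can obscure them. If they conflict, record only an altered fragment balance, and check the candidate protein's location and purified activity.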